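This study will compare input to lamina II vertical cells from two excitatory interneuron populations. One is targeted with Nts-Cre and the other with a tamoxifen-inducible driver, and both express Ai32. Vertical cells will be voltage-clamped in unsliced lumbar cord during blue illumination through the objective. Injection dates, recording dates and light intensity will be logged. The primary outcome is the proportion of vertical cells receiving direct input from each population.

Eligibility will depend first on time since tamoxifen. Induced animals must have waited at least 21 days, with the interval held constant across cohorts. Earlier photocurrents may be too small to trigger spikes, so a simple count of responders would favour the constitutive line. Nts-Cre animals need no wait and will be matched for age.

Because the three-week guideline derives from a single line, we will plot peak photocurrent, measured at −70 mV during a 500 ms step, against days after induction. We will lengthen the wait if needed.

Both populations will then be assessed for spike probability and jitter from rest at 0.1, 2 and 10 Hz under the mapping illumination. Constitutive expression does not ensure reliable firing, and Nts-Cre cells in this preparation often miss pulses at 2 Hz.

Connections will be scored from ten 5 ms pulses at 0.1 Hz by their short, stable latency, with confirmation sought using tetrodotoxin and 4-aminopyridine. Failure during fast trains will not disqualify an input. Wherever presynaptic firing has not been verified, absent responses will be reported as uninterpretable.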